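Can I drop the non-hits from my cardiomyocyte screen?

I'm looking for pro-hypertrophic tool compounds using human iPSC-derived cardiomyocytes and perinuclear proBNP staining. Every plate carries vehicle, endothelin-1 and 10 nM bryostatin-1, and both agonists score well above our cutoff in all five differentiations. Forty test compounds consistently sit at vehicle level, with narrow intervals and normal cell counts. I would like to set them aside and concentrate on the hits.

Best answer: Human iPSC cardiomyocytes can raise NPPA or NPPB transcripts a few fold without a detectable change in staining. That makes image-based rejection unsafe when the only evidence of sensitivity is a strong agonist, and qPCR then has to decide.

Your assay, however, reliably picks up 10 nM bryostatin-1, which is just such a moderate stimulus. Go ahead and drop the forty, recording them as negative by proBNP at the doses tested. Continue with concentration-response curves for your hits, and keep bryostatin-1 on future plates.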